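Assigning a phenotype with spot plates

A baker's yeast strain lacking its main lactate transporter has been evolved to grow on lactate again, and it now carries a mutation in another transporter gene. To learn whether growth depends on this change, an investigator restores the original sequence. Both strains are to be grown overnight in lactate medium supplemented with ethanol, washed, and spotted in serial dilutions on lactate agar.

Leave lactate out of the overnight medium. Although ethanol lets every cell grow, any new mutant that can also use lactate may multiply faster. These suppressors survive washing and fill the spots, making a necessary mutation look dispensable.

Instead, grow about eight separate colonies per strain on ethanol alone. Wash, spot each on lactate and on an ethanol viability plate, and watch for at least five days. Sequence the whole restored gene from any revertant growth. Because substitutes can also select, compare candidate media for minimal escape and normal parental growth.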